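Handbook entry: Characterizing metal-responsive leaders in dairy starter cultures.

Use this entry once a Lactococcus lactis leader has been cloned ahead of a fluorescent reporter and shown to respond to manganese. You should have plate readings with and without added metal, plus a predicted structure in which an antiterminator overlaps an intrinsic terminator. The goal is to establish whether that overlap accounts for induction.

1. Mark the terminator pairs whose 5′ bases also belong to the antiterminator. Swapping these partners disrupts the antiterminator while keeping the terminator complementary.

2. Build cumulative series of one, two, three, and more swaps from each end. Do not jump to a large block. Four at the loop end can weaken termination and leave the switch on, even with pairing, GC content, and U-tract conserved.

3. Clone every variant and the wild type again without the aptamer or upstream antiterminator strand. This is the essential control, because it tests the terminator without a competitor.

4. Read full leaders with and without manganese, alongside the shortened ones. Calculate readthrough as (F − B)/(C − B), using shortened-leader fluorescence F, cell background B, and a terminator-free reporter C.

5. Keep variants with near-wild-type readthrough, judged against replicate scatter and induction range. Possibly only two or three swaps will work, but that guidance rests on one terminator, so follow your controls.

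6. Conclude from the smallest retained variants that stay dim in both conditions, checking that both series agree. These support the antiterminator model.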